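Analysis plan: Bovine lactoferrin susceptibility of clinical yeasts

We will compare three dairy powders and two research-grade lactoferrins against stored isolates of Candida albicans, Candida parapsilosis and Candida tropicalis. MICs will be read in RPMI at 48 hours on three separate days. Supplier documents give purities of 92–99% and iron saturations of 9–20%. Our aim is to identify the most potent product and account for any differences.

We will classify lots by measured fragment content and analyse source and iron status as separate factors. Free binding capacity will not serve as the potency predictor, because intact protein can remain far weaker even when it holds less iron.

Classification will use SDS-PAGE at 2 and 100 μg per lane, supported by MALDI-TOF. Every lot will contribute untreated, citrate-depleted and ferric nitrilotriacetate-loaded arms. After dialysis, we will requantify protein and determine iron by ICP-MS. All arms will run concurrently up to 1,024 μg/ml, with higher MICs reported as exceeding that limit.

The primary contrast will be the difference in log2 MIC between depleted products, paired by isolate. We provisionally expect fragment-rich lots to lie three to four dilutions lower, though this expectation has a narrow evidence base. Secondary contrasts will compare iron treatments within lots. Isolated one-dilution shifts will count as inconclusive.

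Activity that persists after dialysis but is abolished by loading will not be taken to exclude fragments, since they may be retained and iron may restrict their release. Attributing potency to fragments will require follow-up testing of size fractions.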